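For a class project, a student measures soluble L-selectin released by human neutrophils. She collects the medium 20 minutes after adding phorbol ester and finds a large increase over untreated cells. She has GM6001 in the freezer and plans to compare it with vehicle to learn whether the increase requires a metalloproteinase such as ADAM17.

**1. When might this drug give a misleading answer?**

It can miss ADAM17-dependent shedding when receptor accumulates for days without stimulation. Stable knockdown must then decide.

**2. Does that concern apply here?**

No. She measures a 20-minute, phorbol-induced burst, for which GM6001 is a suitable test.

**3. How should she proceed?**

She should pretreat with drug or vehicle, stimulate, and compare soluble L-selectin against matched unstimulated wells. Loss of the increase indicates metalloproteinase dependence, without identifying the individual enzyme. Her question requires no knockdown.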